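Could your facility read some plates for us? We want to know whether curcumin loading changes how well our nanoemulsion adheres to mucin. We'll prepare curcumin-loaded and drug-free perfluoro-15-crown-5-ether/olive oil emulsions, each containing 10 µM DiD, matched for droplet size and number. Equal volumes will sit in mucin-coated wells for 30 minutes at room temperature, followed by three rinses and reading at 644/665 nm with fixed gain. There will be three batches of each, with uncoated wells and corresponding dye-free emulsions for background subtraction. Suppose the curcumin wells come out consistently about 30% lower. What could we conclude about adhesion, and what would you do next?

The reader will report the number of retained droplets multiplied by their average brightness. A 30% drop means 30% less adhesion only if a curcumin-loaded droplet is as bright as a drug-free one, and adding 10 µM DiD to both doesn't guarantee that.

Curcumin absorbs mainly in the blue and emits in the green, so direct filtering at 644/665 nm or energy transfer from DiD to curcumin is unlikely. The dye-free emulsions cover background fluorescence and scatter, uncoated wells report sticking to plastic, and matching size and number removes the obvious differences in dose and settling. Fixed gain and three batches make instrument settings or one poor preparation unconvincing explanations.

None of those controls tests DiD's surroundings. The dye is essentially excluded from the perfluorocarbon and concentrates in the olive oil and at the interface, where curcumin also resides. Its local concentration is therefore well above the nominal value, and curcumin could change its packing, aggregation or partitioning, altering brightness without any spectral overlap. I can't say that this happens here, but it would recur in every batch and could produce the whole difference. Dye-free blanks cannot reveal it because they contain no DiD to be dimmed.

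From the result alone, I could conclude only that the loaded formulation leaves less DiD fluorescence on mucin. Separating brightness from retention takes just a few more wells.

I would read the plates together with a dilution series of each batch of both intact emulsions, at known droplet numbers, unrinsed, in the same final buffer and volume and at the same settings, spanning the signal of the retained material. If fluorescence per droplet matches, the result supports roughly 30% lower retention on mucin under these rinsing conditions. If loaded droplets are themselves about 30% dimmer, there is no evidence of an adhesion difference. For any other outcome, I would convert each well's signal to droplet number using its own batch's curve and compare the fractions retained.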